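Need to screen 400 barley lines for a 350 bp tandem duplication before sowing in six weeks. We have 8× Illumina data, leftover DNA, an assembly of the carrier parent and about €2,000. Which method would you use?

I'd run a PCR across the duplication on all 400 lines and use the Illumina data as a cross-check. At 8×, a homozygous carrier should give only about five or six usable junction reads and a heterozygote about three, so sequence alone will find most carriers but miss some in the thinner samples.

Use the carrier assembly to place primers in unique sequence about 75 bp outside each end of the duplicated block. That gives roughly 500 bp from the normal allele and 850 bp from the duplication, easily separated on 1.5% agarose. Every line should give a band, so failed reactions can't pass as negatives. Barley is very repetitive, so check the primers against both your assembly and Morex.

Start with 10 to 15 µl reactions containing 20 ng DNA and 0.3 µM of each primer, running 32 cycles with annealing near 60°C and a one-minute extension. Test both parents, a 1:1 mix and water first, then include them on each of the five plates. The mix matters because the shorter product amplifies preferentially and can hide heterozygotes. Expect roughly €400 to €800 in consumables, including repeats.

While the primers ship, search the reads for 31-mers spanning the join between the copies, in both orientations, after confirming that they're absent from the noncarrier parent. Two or more independent reads make a convincing carrier, but treat zero as unresolved. This is more reliable than a general structural variant caller at this depth.

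If the flanks are too repetitive or the long band is weak, switch to a short junction PCR with a control amplicon, accepting that it won't show zygosity. KASP on the junction or a tightly linked SNP is better if you'll screen every season, provided design and validation fit your deadline.

Allow two weeks for setup and one for screening. That leaves three to Sanger sequence a carrier product and retest any disagreements using the seed you'll actually sow.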